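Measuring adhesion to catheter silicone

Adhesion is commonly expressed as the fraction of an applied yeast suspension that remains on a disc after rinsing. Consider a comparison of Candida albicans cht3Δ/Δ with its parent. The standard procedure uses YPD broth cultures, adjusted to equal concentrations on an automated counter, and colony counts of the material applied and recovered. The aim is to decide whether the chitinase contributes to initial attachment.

Grow both inocula on Winge agar instead of in broth. Use 0.3% yeast extract, 0.2% glucose and 2% agar (w/v), incubating at 30°C for 24 hours and then, after restreaking on a fresh plate, for 14 hours. Harvest the growth directly, wash it and resuspend it in PBS. Avoid any liquid subculture, including liquid Winge, which can promote filamentation.

The reason is that the mutant fails to separate in YPD broth but appears to separate normally on these plates. A cluster gives one count and one colony, so suspensions matched at four cells per particle and one cell per particle differ fourfold in cell number. Clusters also settle and rinse off differently, which no correction factor repairs. Neither prolonged culture nor sonication is a dependable remedy.

Since normal separation has little formal documentation, verify it for each preparation. Divide cell bodies by particles over a few hundred particles, using broth-grown mutant as the clustered reference, and proceed when mutant and parent agree. State the medium and growth phase alongside the adhesion values, as wall properties may change with either.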